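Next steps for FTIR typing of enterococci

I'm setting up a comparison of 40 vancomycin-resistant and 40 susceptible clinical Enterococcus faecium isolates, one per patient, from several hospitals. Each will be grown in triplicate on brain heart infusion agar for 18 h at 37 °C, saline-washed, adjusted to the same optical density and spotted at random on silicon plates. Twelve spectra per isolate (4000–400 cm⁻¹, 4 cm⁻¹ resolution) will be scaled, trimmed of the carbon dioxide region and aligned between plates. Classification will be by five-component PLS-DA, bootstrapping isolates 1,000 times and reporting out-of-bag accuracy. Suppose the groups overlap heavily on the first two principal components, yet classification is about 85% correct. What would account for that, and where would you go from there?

Principal components follow the largest sources of variance without regard to labels, whereas PLS-DA seeks variation that covaries with those labels. A modest, consistent difference can therefore be invisible on the first two components and still support good classification.

One concern is that a classifier given so many wavenumbers could fit noise. That would inflate training accuracy, but here whole isolates are held out, keeping their replicate spectra together. With five components fixed in advance and balanced groups, unrelated labels should give about 50% out-of-bag accuracy, with chance variation of very roughly six to eight points. Reaching 85% that way is implausible.

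Technical differences between the groups are another possibility, but both share the same antibiotic-free medium, incubation, washing and density. Random spotting should spread plate effects across the groups, so residual alignment errors would mostly add noise.

What does not necessarily cancel is ancestry. Hospital E. faecium is strongly clonal, and resistant isolates often cluster in particular lineages, even with one isolate per patient and several hospitals. FTIR is sensitive to lineage differences in surface polysaccharides, and relatives can fall on both sides of a bootstrap split. Moreover, vanA and vanB resistance is normally inducible, so little altered wall precursor is expected on this agar. Lineage could therefore supply much of the signal, which limits its interpretation without making the classification spurious.

The likeliest explanation is a real, lower-variance compositional difference associated with resistance in this collection, probably largely reflecting strain background. The next steps are to inspect the PLS coefficients, especially in the carbohydrate region at about 1200–900 cm⁻¹, type the isolates by sequencing, and validate with whole lineages and hospitals held out. Accuracy that persists between closely related resistant and susceptible isolates would support a resistance-linked signature, while a fall towards 50% would indicate that the method is mainly typing clones.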